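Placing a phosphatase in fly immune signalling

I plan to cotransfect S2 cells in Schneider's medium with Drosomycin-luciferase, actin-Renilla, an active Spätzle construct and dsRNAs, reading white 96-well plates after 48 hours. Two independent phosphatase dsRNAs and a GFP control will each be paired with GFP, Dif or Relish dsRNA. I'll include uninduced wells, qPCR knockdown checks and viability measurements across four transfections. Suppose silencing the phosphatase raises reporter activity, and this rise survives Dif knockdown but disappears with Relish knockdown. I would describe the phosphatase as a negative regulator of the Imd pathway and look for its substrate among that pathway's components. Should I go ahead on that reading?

Suppose we draw the route from stimulus to reporter. Active Spätzle binds Toll, which signals through MyD88, Tube and Pelle to release Dif and Dorsal from Cactus. Drosomycin is mainly a Toll target, although Relish can contribute. We would therefore be assigning the phosphatase to Imd from an assay driven through Toll.

Several ordinary worries are already covered. Two independent dsRNAs make off-target effects unlikely, Renilla and viability measurements address transfection and cell loss, and qPCR would expose a failed knockdown. Uninduced wells tell us whether the rise needs Spätzle, which helps, but they do not identify the pathway carrying it.

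What does surviving Dif knockdown tell us? S2 cells also express Dorsal, which can drive Drosomycin in Dif's place. Even an excellent Dif knockdown could leave Toll signalling largely intact, so a phosphatase restraining Pelle or Cactus turnover could give exactly this result.

Does losing the rise with Relish knockdown settle it? That shows the rise needs Relish, but not where the phosphatase acts. Relish can partner with Dif or Dorsal, and its basal activity may support the promoter while the extra signal arrives through Toll, though labs report mixed results on whether the Spätzle response requires Relish. A true Imd regulator remains plausible, but both explanations fit, and we could spend months searching the wrong set of substrates.

I am fairly sure the Imd label would be premature, so for now we should say that the phosphatase restrains Relish-dependent Drosomycin reporter activity. Before seeking substrates, we should make two additions. First, we extend the knockdown pairings to Dif plus Dorsal, MyD88, and Imd, confirming that the Toll blocks abolish ordinary Spätzle induction. Second, we test phosphatase silencing on a Diptericin reporter stimulated with DAP-type peptidoglycan, without Spätzle. If the rise survives Toll blockade, requires Imd and appears with Diptericin, the Imd search is well founded.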